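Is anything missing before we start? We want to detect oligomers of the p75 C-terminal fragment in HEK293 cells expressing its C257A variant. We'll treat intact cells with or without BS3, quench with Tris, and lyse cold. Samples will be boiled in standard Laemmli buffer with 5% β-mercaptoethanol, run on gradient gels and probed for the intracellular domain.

People often fear cross-linking after lysis, but your quench takes care of that.

Displaying linked and free forms together often means holding back on sample treatment, which can leave protein clumped and uncounted. When reductant is withheld to save this fragment's Cys257 disulfide, it can smear and lose monomer, probably by aggregating, so that pairing looks exaggerated.

You aren't withholding reductant, though, and you have no need to. Your variant lacks that cysteine, and BS3 makes amide links that reduction doesn't cut. Dropping to 1% β-mercaptoethanol is the way to clear the smear while keeping the Cys257-linked dimer. With no such dimer to keep, go ahead with your usual 5%.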